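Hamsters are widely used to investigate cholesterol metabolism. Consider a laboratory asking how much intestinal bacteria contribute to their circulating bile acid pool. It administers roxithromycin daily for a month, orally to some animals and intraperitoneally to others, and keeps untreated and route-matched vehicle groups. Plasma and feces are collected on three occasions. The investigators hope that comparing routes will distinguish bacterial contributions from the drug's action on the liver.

An injected group can represent purely systemic action only if its gut bacteria are unaffected. Roxithromycin enters the intestine even after injection. Switching to a poorly absorbed, renally cleared drug offers no guarantee, because intraperitoneal vancomycin can also depress bacterial metabolites.

Read each marker separately. In rats, secondary bile acids tend to decline with either drug by either route, usually less after injection. Hippuric acid also declines, but depends on glycine conjugation and kidney function as well as bacteria. An increase in taurine-conjugated primary bile acids points more selectively to gut exposure, although its absence excludes little. These expectations have limited support and require confirmation in hamsters.

To confirm them, assay fecal drug and community composition under both routes, and check renal injury markers. Express metabolites as log10 ratios to the concurrent untreated median. Model treatment and day with a random animal effect, then cluster the t-values from each arm's comparison with its vehicle. When the routes group together and several secondary bile acids remain low, report both responses without subtraction, which could understate the bacterial contribution.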